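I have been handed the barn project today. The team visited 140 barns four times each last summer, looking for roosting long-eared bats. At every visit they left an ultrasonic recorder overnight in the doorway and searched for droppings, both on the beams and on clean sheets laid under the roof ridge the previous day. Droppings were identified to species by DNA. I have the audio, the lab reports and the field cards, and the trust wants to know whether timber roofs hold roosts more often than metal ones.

Merging everything into "bats found" would probably inflate occupancy and blur the roof effect. A recording feels direct, but the bat could be passing outside. Droppings can go either way: those on beams may be years old, whereas an overnight pile on a sheet confirms current use. So I'll grade each observation as ambiguous or unambiguous, keeping a binary record per sign and grade. With z marking occupancy, I'll fit y ~ Bernoulli(z·p + (1−z)·f), giving each record type its own true rate p and false rate f. Fixing f = 0 for sheet piles supplies the confirmed barns that let me separate those rates.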